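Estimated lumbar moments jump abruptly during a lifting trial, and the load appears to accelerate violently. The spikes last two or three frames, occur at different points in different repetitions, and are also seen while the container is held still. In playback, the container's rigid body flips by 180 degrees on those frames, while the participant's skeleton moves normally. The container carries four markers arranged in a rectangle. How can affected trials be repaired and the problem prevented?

The tracking software is almost certainly confusing the container's markers. A rectangle looks identical after a 180 degree rotation, so two orientations fit equally well. Differentiating the resulting jump produces huge accelerations, which feed into the lumbar moments.

To repair existing trials, work from the unfiltered data:

- Find the flips by flagging implausible orientation changes, such as more than 20 degrees between frames.
- Correct the swapped marker labels on those frames and solve the rigid body again. This is the best repair because it retains the measured positions.
- If you only have poses, undo the 180 degree rotation about the relevant symmetry axis, correcting position too if the origin is away from the rectangle's centre.
- Alternatively, delete the bad frames and interpolate, using a spline for position and quaternion interpolation (SLERP) for orientation. Two or three frames is a safe gap at typical capture rates, unless it spans pickup or impact.

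Only then filter and rerun the dynamics, because filtering first smears the error into neighbouring frames. Check that acceleration is near zero during still holds and that the moment spikes have gone. Exclude a repetition if a long unrecoverable stretch covers its peak.

To prevent it, make the marker pattern asymmetric:

- Move one marker by several centimetres and add a fifth on a raised mount, out of the plane of the others. Aim for clearly different distances between all pairs.
- Place markers where hands and forearms won't hide them, and check that the remaining pattern is unambiguous with any one covered.
- Recreate the rigid body definition and reset its offset to the container's centre of mass.

Before the next participant, record a few lifts while rotating the container and covering each marker in turn. If you need a quick fallback for old data, the mean of all four marker positions is unaffected by label swaps and gives usable load translation when the container stays roughly level.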